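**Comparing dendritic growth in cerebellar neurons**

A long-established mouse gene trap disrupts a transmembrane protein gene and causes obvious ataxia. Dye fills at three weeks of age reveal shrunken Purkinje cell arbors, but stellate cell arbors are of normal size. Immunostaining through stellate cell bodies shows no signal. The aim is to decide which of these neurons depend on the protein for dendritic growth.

Measure the apparently unaffected cells in a confirmed germline null. Ataxia does not certify that the trap abolishes function, because transcripts spliced around the cassette might meet the needs of stellate cells while leaving Purkinje cells short.

To obtain the null, breed Sox2-Cre females with males whose floxed allele disrupts the reading frame early upon recombination. Backcross for roughly five generations, discarding Cre, then mate heterozygotes. Demonstrate loss of protein by immunoblot. Fill both neuron types at three weeks in deletion and trap homozygotes on one background, and never pool heterozygotes with wild-type controls.

Next, revisit the claim that stellate cells lack the protein. A plane through the soma can miss dendritic signal, so image complete cells carrying a tagged allele at several ages.

The case for residual function sparing an entire population rests on few, indirect observations, and your trap may be a true null. This comparison, together with assays for intact transcript and protein, will tell you. Until then, write that "no stellate cell defect was detected with this allele."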